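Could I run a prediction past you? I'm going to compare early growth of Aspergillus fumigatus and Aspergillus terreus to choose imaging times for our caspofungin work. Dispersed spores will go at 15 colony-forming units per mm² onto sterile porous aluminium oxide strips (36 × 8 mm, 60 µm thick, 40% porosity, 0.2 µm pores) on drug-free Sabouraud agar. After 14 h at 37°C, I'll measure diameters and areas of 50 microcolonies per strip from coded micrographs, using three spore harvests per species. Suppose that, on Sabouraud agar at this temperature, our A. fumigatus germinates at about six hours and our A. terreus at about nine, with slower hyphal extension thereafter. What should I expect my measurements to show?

By 14 hours, your A. fumigatus will have had about eight hours of hyphal growth and your A. terreus about five. That alone gives 1.6 times as long to extend, and faster extension and branching will widen the gap.

Could the strip starve or dry the spores enough to change that? It is only 60 µm thick and 40% open, and its hydrophilic pores fill by capillarity, keeping the spores in contact with medium. Small nutrients diffuse across that distance in roughly seconds to tens of seconds, and such tiny colonies consume very little. Both species also share the same surface, so I see no reason for it to upset a three-hour head start.

Expect clearly larger diameters and areas for A. fumigatus in all three harvests, with the proportional difference probably greater for area. It should form branching microcolonies while A. terreus is still mostly short germlings or small, sparsely branched colonies. To compare similar stages, plan to image A. terreus at least three hours later, and probably somewhat longer.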